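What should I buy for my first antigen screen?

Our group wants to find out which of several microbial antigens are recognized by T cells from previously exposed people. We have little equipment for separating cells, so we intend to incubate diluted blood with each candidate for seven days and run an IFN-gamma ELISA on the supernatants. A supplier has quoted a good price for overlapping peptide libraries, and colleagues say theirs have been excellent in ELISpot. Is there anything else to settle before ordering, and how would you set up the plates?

Buy recombinant proteins for this assay. Your colleagues' peptides only have to work overnight. Yours would have to keep proliferating cells stimulated for a week, and proteases in blood probably break them down well before that. You could get blank wells for antigens that your donors recognize perfectly well.

Here is how I would proceed.

1. Ask for low-endotoxin preparations. Multiply the certificate's EU/mg by your final µg/mL and divide by 1,000 to get EU/mL. As a precaution, keep that under roughly 0.1.
2. Validate with one established antigen before screening. Test its protein and peptide versions, both overnight and at day seven, using exposed and unexposed donors. If the peptides succeed only overnight, suspect the format. If unexposed donors react to the protein, suspect contaminants or cross-reactivity. Base your positivity cutoff on that unexposed group.
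3. Dilute blood 1:5 in RPMI containing glutamine. Add 100 µL to each well of a 96-well plate, along with 100 µL of protein at 10 µg/mL. You end up with tenfold diluted blood and 5 µg/mL antigen. Try this volume out first, as it is scaled down from 1 mL cultures.
4. Include medium alone, mitogen, a known antigen in the same format as the candidates, and an unrelated protein from the same production process. Mitogen will look fine even if your antigen has vanished.
5. Incubate for seven days at 37°C with 5% CO₂, collect the supernatants for ELISA, and subtract each person's own background.

If peptides are all you can get, move to overnight whole blood or ELISpot, accepting a bias toward circulating effector cells. Adding more peptide or topping it up is untested. Don't compare peptide candidates against protein candidates, or reject one just because its peptides failed at day seven.

Don't skip step 2. Reports from different labs conflict, degradation is unproven, and endotoxin may exaggerate the advantage of protein.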